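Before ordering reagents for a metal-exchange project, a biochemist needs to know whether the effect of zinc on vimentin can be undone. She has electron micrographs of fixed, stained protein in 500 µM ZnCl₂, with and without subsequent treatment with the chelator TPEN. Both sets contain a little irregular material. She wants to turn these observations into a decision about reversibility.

Most people would compare grid coverage. But coverage is proportional to the amount assembled multiplied by the fraction retained. If retention of zinc bundles approaches zero, as seems likely but remains untested, coverage stays low whether TPEN works or not. The comparison must therefore avoid transfer and washing. Mix 5 µL each of 10 µM vimentin and 1 mM ZnCl₂ on slides, cover, and keep wet for 15 minutes. Locate bundles by differential interference contrast, then compare after 30 minutes with 1 mM TPEN or solvent alone. Disorganization only with TPEN supports reversibility.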